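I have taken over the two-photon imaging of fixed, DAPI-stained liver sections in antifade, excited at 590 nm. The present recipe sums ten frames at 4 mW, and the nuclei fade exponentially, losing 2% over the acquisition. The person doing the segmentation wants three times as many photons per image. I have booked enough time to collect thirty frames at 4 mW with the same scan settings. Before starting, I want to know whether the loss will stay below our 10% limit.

I just need to compound the loss I already know. Thirty frames leave 0.98³ of the fluorescence, so I will lose about 6% and collect nearly three times the photons. If I were raising the power, I would need DAPI's own bleaching and signal exponents, because assuming cubic bleaching can greatly overstate its fading. But both recipes use 4 mW. The power ratio is one, so the rate per frame stays the same whatever the exponent. No power series is needed. I am within the limit and will run the thirty frames.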